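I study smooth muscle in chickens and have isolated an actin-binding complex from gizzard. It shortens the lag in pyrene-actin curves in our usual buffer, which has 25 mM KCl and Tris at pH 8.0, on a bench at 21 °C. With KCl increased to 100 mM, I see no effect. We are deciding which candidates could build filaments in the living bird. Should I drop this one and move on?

A chicken's body is at about 41 °C, some twenty degrees above your bench, and its cytosol is close to neutral. You have imposed the salt that screens electrostatic binding while leaving out the warmth and lower pH that favor actin assembly. Keep the candidate until you have tested these together.

Prepare MOPS buffer with 100 mM KCl, and bring it to about pH 7.0 at 41 °C. Prewarm the mixture and measure the temperature in the cuvette. Try actin alone at 1.5 µM first, using less if the lag is too brief to see. Then titrate your complex and express each steepest slope as a multiple of that for actin alone in the same buffer. Run your original low-salt assay that day too, so that a spoiled aliquot cannot pass for a true negative.

Activated talin and vinculin can regain nucleation in warm, neutral buffer, but that is just one pair, and your complex may behave differently. If stimulation returns, count filaments by TIRF and retest with profilin before drawing conclusions about the bird.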